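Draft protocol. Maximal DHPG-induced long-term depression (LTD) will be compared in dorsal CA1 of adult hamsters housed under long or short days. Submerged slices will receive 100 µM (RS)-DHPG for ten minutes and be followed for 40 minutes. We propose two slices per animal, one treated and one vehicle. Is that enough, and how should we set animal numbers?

Comments. This allocation assumes that one standard dose reveals a maximum. Wherever the response is still rising, groups can differ through sensitivity alone, however many animals are used.

In adult rat CA1, 100 µM gives about half-maximal LTD, for unexplained reasons. The dorsal EC50 is near 120 µM, and the maximum takes about 1 mM. If hamsters are similar, you could mistake a shifted curve for a seasonal change in capacity. Before fixing numbers:

1. Pilot vehicle, 10, 30, 100, 300, 1,000 and 3,000 µM under both day lengths, allowing seven slices per series.
2. At millimolar doses, check pH, fibre volleys and blockade by combined mGlu1 and mGlu5 antagonists.
3. Accept a plateau only if 1 and 3 mM agree.
4. Calculate animal numbers from the between-animal variation at that plateau.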